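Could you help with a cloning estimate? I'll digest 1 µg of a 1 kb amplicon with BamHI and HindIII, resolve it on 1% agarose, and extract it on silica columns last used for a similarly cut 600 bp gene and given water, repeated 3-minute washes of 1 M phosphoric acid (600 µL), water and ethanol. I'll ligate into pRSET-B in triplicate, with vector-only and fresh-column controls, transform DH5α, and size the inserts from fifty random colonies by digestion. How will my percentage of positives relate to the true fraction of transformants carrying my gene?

Any 600 bp fragment surviving on the columns would have compatible BamHI and HindIII ends, so it could ligate into pRSET-B. Its abundance is what matters. If roughly 500 ng of the new insert is recovered, about 3 ng of intact old fragment would be needed to supply even 1% of insert molecules. Prior elution and repeated phosphoric acid washes should leave far less, and acid damage further reduces its clonability. Moreover, 600 bp and 1 kb are easily distinguished on a gel, so a carryover clone would be scored as negative and would not inflate the estimate.

Residual acid could instead damage the new insert or impair ligation, but the water and ethanol rinses should remove it. Any substantial effect would show against the fresh-column control and would alter the actual cloning outcome without biasing its measurement.

The percentage of colonies releasing a 1 kb insert should therefore estimate the true fraction carrying the gene without appreciable bias, and should resemble the fresh-column value. With fifty colonies, the 95% sampling margin is roughly 8 percentage points near 90% positives and 14 near 50%. Sequencing is still needed to exclude PCR mutations in the clone chosen.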